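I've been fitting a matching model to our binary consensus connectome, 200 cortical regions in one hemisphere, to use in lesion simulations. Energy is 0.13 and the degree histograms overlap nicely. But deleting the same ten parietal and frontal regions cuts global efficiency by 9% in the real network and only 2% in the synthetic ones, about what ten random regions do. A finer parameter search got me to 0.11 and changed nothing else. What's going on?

Most likely your synthetic networks have the right degree distribution with hubs in the wrong places. The usual energy ignores which region has which value and mainly reflects short edges, through clustering. Long edges do more to position hubs but affect it less, so a finer search won't help. Your ten regions are probably hubs or long-range bridges in reality, but ordinary nodes in the model.

- Correlate real and synthetic degree region by region, then delete each network's own top ten hubs. Poor correlation with similar damage points to misplaced hubs.
- Check the fraction of real edges recovered below 30 mm, from 30 to 90 mm and above 90 mm. If long connections are missing, especially between modules, try seeding the model with those edges.

You can add regional degree agreement to the energy, but expect little, since the matching rule rarely picks the right long edges. For anatomically specific lesions, I'd fall back on rewiring the real network, preserving each region's degree and approximate edge lengths.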